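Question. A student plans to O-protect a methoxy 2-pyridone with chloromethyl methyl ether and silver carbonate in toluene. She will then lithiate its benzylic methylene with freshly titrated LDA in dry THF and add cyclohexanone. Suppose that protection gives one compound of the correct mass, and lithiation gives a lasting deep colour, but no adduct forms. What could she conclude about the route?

Model answer. Spoiled base is the obvious suspect, but the LDA is freshly titrated and the solvent dry.

The weaker link is that her intermediate's structure rests on a rule established with another class of reagent. When a molecule has two reactive sites, changing how its partner reacts can change which site wins, without altering the product's mass. Here the rule that silver directs alkylation to oxygen comes from ordinary alkyl halides. Chloromethyl ethers can depart from it, probably because they react with oxocarbenium character. She may therefore have tested the N-isomer, and could abandon a sound route.

With the closely related chloromethyl ethyl ether, silver carbonate can alkylate a methoxy pyridone entirely on nitrogen, and that isomer can give the usual anion colour without adding to a ketone. The evidence is narrow, so for her reagent this is a suspicion. Before concluding anything, she should locate the protecting group's methylene carbon by NMR: roughly 91 ppm indicates oxygen, and the 70s nitrogen. If it is on nitrogen, she should repeat the protection without silver, trying DIPEA (2 equivalents) and the chloromethyl ether (3 equivalents) in dry DMF, and retest the addition on the verified O-isomer.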